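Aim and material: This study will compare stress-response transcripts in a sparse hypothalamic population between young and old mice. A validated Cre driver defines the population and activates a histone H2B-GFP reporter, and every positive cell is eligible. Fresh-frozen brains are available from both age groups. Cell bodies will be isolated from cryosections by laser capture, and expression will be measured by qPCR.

Labeling decision: We will retain the current reporter. Signal loss is a concern when a fluorophore is free in the cytosol and unfixed sections thaw and dry. Where dendrites must also be seen, that calls for a transmembrane fusion such as ChR2-YFP. Here, GFP is bound into chromatin through its histone partner, and eligibility does not depend on shape, so standard capture guided by nuclei is appropriate.

Collection: After a routine check of one fully processed slide, we will dehydrate sections through graded ethanol and xylene and collect 100–300 positive somata per mouse. Each batch will be lysed within about an hour, and each animal's lysates will share one extraction column. RNA will undergo low-input amplification.

Quality control: Unlabeled neighbors will be collected separately to assess enrichment of reporter mRNA and cell-type markers, allowing for some contamination from overlapping cells. RNA integrity will be measured on a larger sample.

Comparison: We will normalize Cq values to stable reference genes and compare ages with the mouse as the experimental unit, correcting for multiple transcripts.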